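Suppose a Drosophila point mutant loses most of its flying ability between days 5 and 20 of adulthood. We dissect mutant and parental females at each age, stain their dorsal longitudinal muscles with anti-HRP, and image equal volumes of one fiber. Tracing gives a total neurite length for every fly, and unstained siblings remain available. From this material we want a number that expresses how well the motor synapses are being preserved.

HRP labels membrane, so old length equals young length plus growth minus retraction. Synaptic integrity appears nowhere in that equation. Length can therefore hold or rise during decay, as it often does in such mutants.

Now let HRP reveal N boutons, of which S retain Synapsin. A bouton losing Synapsin leaves S but stays in N, so S/N falls regardless of length.

Accordingly, co-stain the siblings, count N from HRP alone, and calculate 100 × S/N using a young-control threshold. Repeat for dPak. A steeper decline with age than in parental flies supports defective maintenance.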